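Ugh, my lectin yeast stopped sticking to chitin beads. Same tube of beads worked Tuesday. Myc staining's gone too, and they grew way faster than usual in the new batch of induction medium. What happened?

Your new induction medium probably contains glucose, either instead of galactose or as a substantial extra. Glucose speeds growth and represses the GAL1 promoter, which explains losing both myc and binding.

1. Remake the medium with 2% galactose from a trusted bottle, and filter sterilize the sugar.
2. Spin down a fresh selective culture, wash away its glucose and resuspend at an OD600 of 0.5 to 1.
3. Induce as usual, typically 20 hours at 20 °C, alongside the old medium if any remains.
4. Check myc before using beads.

A glucose test strip in the unused suspect medium could confirm this in a minute. If good medium doesn't restore display, look for contamination under the microscope and restart from your frozen stock on selective plates.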